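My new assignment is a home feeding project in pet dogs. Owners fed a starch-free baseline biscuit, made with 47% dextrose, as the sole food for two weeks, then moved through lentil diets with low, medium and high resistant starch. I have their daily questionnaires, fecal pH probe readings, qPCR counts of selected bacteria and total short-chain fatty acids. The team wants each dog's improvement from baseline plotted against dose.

Nearly half of that baseline biscuit is sugar, enough to risk diarrhea, probably by osmosis. Falling pH, rising fatty acids and changing bacteria afterward could just be recovery. Published experience is uneven, so I will first check the owners' stool ratings for every phase.

If baseline stools were runny, I will flag that as the likely cause and compare only the lentil phases the dogs tolerated, using assayed doses. A flat line would not surprise me: at low doses, four times the resistant starch may scarcely alter total acids or bacteria.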